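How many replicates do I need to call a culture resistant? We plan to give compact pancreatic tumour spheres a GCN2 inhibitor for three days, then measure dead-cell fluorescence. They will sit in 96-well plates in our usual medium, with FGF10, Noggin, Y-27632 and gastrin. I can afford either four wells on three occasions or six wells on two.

Best answer: Before dividing up wells, notice that all of them contain an ingredient chosen to oppose the outcome you're scoring. Replication reduces random error, but a bias shared by every well just gets measured more precisely.

Y-27632 is added to keep cells alive, so you could get twelve closely agreeing negatives from a sensitive tumour. In colon cancer spheres, it can wipe out the core killing otherwise seen after three days of GCN2 inhibition in rich medium. Findings differ among labs, and for pancreas this is only a suspicion.

Spend your first run settling it. Wash the formed spheres and split them into vehicle and drug, each with and without Y-27632. Check that withdrawal alone neither harms nor loosens them, and compare core death with the corresponding vehicle at 72 hours. If killing appears only after withdrawal, omit the supplement from dosing in your remaining runs.

For cultures negative both ways, look up TP53 status, since colon cells appear to need it functional to die this way. Glutamine starvation won't settle resistance, as both killing and protection are reported. Check instead that the compound blocks starvation-induced ATF4.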